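When you subtract a control, you also subtract everything that it does.

Take RNA splicing. To learn whether a short sequence suppresses a splice site, you compare it with a published neutral sequence. If that sequence harbors an unnoticed suppressing motif, your real suppressor scores zero.

Or take an antiviral coating, tested against bare stainless steel. During long wet contact, the steel itself can sharply reduce how much of some viruses you recover, and a good coating looks useless. Both yardsticks are doing the very job under test.

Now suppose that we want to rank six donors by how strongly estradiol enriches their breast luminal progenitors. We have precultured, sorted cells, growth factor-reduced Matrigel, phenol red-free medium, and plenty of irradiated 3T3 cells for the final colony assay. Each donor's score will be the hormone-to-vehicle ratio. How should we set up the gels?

Every score rests on a control, and anything that lifts that control compresses the ratio. Put those fibroblasts in the gels and they could become our steel, or our hidden motif. They can nearly double progenitor frequency without hormone, probably leaving estradiol little room. We might call a responsive donor unresponsive.

So seed progenitors by themselves, 50,000 per 50 µL gel. No analogy tells you that they'll persist, but at that density they do. Establish them for a week, then give vehicle or 10 nM estradiol for another. Not every lab sees the same thing, so check that each donor's vehicle frequency stays near input. Measure PGR, GREB1, H19 and ESR1 together at 24 hours, and consider day seven too. You'll usually see PGR rise, but don't drop a donor merely because PGR and TFF1 stay flat.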